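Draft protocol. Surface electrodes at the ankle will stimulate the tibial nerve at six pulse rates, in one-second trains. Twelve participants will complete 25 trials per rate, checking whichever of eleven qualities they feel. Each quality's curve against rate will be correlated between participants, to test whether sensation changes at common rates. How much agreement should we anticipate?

Comments. Curves are paired by name, yet respondents apply the names as they please. Under that arrangement, one transition can appear on different curves in different people, and those curves never get compared.

If "vibration" climbs for one participant just where "tingle" climbs for another, both comparisons look poor. Anticipate an underestimate, possibly severe enough to hide a transition common to everybody. Baseline subtraction changes only the heights of the curves. Compare each person's distances between rates instead, since these ignore which word changed.

1. Tabulate each participant's proportions, excluding unfelt trials.
2. Extract that participant's principal components, centred but unstandardised, up to 95% of the variance.
3. Calculate the fifteen unique Euclidean distances between rates, omitting the diagonal.
4. Correlate these for all pairs of participants, and report the mean.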